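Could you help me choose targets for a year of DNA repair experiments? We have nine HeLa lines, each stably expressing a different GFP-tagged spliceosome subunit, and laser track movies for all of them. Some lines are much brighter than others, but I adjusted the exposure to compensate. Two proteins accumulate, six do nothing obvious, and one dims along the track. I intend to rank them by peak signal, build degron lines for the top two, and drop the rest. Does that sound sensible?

Keep the six flat candidates for now. Your ranking may largely reflect how much spare protein each line contains. Until sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. A weakly expressed subunit can be almost entirely committed to splicing, while an abundant one has a surplus ready to move. Changing exposure cannot correct that.

1. Measure expression first. Record every nucleus before damage at common settings, and compare tagged with endogenous protein by immunoblot. Check expression in any published work influencing your choice, too.

2. Vary the amount. Transiently express each flat candidate at about two to four times its stable level, and examine dimmer cells for your two leaders.

3. Release occupied protein. Treat separate dishes of each line with vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. Allow about an hour, because day-long exposure can deplete repair proteins such as RAD51. This step and the previous one are the likeliest to change your shortlist.

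4. Hold damage comparable and start imaging at once. From background-subtracted values, compute R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one indicate recruitment and values below one indicate exclusion, provided they exceed the noise in undamaged regions. Confirm that GFP alone is not recruited.

5. Read the conditions together. A candidate revealed by extra expression and both drugs is plausibly limited by availability. Photobleach undamaged nuclei, where release should accelerate recovery. If mobility increases but recruitment drops, transcription-dependent binding sites become more likely.

6. Judge every subunit individually, including the one that dims. SF3A3 leaves tracks, and these inhibitors deepen its exclusion.

Then choose degron targets from these profiles, ideally supported by a quick knockdown repair assay. The availability explanation comes from one recruited protein in one cell type, and an induced stripe proves neither normal accumulation nor a role in repair.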